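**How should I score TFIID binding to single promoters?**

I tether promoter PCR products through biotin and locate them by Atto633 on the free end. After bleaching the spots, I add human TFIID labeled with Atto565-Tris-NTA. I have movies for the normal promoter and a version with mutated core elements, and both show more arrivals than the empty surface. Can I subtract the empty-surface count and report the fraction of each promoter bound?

**Best answer**

That subtraction misses anything attracted to your mapping dye. Atto633 reportedly interacts with Atto565-Tris-NTA, which would produce false binding precisely on your promoters. Bleaching leaves remnants that may still stick.

Remake both templates with an NdeI site about six bases from the dye-labeled primer's 5′ end, ensuring it occurs nowhere else. Map without bleaching, digest in the chamber, wash, and discard spots that still fluoresce. Then add TFIID and score against the saved, drift-corrected positions.

The evidence is only qualitative, so compare cut and uncut mutant DNA using labeled TFIID and free label.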